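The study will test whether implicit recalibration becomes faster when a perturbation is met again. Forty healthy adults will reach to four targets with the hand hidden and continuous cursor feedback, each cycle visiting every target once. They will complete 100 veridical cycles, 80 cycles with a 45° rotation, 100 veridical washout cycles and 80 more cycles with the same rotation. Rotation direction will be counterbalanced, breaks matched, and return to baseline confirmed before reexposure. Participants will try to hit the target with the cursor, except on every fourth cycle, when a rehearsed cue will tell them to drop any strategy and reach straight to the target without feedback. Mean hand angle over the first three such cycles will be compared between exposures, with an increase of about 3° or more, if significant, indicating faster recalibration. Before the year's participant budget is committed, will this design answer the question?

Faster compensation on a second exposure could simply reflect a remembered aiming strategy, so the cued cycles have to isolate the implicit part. What happens if they do so imperfectly? Participants must abandon an aim they have just used for twelve reaches, and nothing verifies that they have. Any retained fraction is scored as recalibration. That would cancel if aiming were equal across exposures, but the first twelve cycles are when a remembered strategy should give its greatest head start. Should aiming be 20° greater, retaining just 15% would supply the whole 3° criterion. Those figures are only an example, yet they show that a significant increase could appear with recalibration unchanged.

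The design therefore cannot answer the question as written. I would replace the cued cycles with an aim report before every reach in both exposures, taking hand angle minus reported aim as the implicit measure, so that nobody has to keep switching goals. Each exposure would end with ten no-feedback cycles straight to the target as a check on that estimate.

A small amount of experimental evidence also points to something the schedule would not suggest: veridical washout can itself dampen later adaptation. I would budget for a group meeting its first rotation after matched veridical practice, and judge relearning against theirs.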